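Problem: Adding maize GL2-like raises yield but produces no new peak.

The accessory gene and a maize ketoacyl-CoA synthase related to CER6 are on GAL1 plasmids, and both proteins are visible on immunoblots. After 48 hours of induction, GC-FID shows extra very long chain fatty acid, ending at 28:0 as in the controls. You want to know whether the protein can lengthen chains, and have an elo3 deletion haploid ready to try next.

Possible cause: The induction regime may be hiding one round of elongation. Bands on a blot do not exclude this.

Fix: Change how the genes are expressed first.

1. Reclone both under GPD (TDH3) in high-copy vectors.
2. Use a wild-type diploid. Leave the deletion haploid aside, since it can give a negative even when a capable pair is expressed from GPD.
3. Culture for three days at 30°C in selective glucose, with vector-only and both one-gene controls. Keep the new promoter, sugar and timing together, as nobody yet knows which is decisive.
4. Inject dilute standards of 30:0 and longer to check sensitivity.
5. Assess length apart from yield. Look for a longer peak that every control lacks, then reproduce it in a different diploid.

If there is still no peak: Write "no extension detected under these conditions" and list the promoter, medium, harvest time and strain. This fix is supported for maize pairs but is not guaranteed, so seek evidence in the plant before assigning a yield-only role.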